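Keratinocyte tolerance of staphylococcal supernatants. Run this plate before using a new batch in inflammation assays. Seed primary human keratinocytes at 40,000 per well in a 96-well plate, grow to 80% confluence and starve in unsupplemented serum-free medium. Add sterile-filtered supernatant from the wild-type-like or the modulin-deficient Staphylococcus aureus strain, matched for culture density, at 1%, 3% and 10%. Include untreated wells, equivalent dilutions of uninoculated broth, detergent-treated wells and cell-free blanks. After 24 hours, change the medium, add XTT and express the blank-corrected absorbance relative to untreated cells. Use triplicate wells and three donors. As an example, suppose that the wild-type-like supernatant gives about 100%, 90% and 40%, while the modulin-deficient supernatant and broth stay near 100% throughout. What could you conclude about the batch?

Your XTT signal reflects cellular reducing activity, so the main question is whether the supernatant could be slowing metabolism without killing cells. To explain the 10% result that way, it would have to suppress activity by about 60% with no cell loss. That is possible, but modulins damage membranes, and a steep dose response absent with the deficient strain fits injury much better. Either way, you would reject that dose for inflammation assays. Conversely, increased metabolism could conceal some death at 1%, but substantial loss would need a coincidentally matching boost, which nothing here suggests.

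Broth effects or direct reduction of XTT by bacterial products are also unlikely to matter. Your broth wells stay near 100%, and you change the medium before adding the dye.

Provided the detergent wells read near blank, you can conclude that this batch is tolerated at 1% for 24 hours, has at most a slight effect at 3%, and is clearly toxic at 10%, in a manner consistent with modulin dependence. The deficient supernatant is tolerated throughout. Use 1% for both strains in your inflammation assays, and describe the 40% as relative metabolic activity, since it is not an exact count of surviving cells.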